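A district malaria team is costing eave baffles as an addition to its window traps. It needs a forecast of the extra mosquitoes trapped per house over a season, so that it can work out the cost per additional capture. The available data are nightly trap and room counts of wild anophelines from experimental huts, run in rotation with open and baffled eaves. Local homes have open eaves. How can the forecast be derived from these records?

Suppose N mosquitoes enter, with fraction p trapped and fraction q remaining in the room. Then T = Np and R = Nq, so the share T/(T+R) equals p/(p+q). N cancels, yet baffles may reduce N. The share can therefore rise while captures fall.

Forecast from mean counts instead: extra captures = nights × (baffled T − open T), with a confidence interval. If only R falls, possibly through restricted entry, there is no demonstrated gain to cost. Results vary between laboratories, so verify both counts in local homes before buying.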